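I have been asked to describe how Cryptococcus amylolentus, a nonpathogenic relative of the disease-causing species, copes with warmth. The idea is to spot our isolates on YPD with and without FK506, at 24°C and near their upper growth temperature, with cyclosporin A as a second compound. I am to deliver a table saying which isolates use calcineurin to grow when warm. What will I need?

A quick table would say "not needed" wherever the drugs do little, and that could be false. I know of a tolerant C. gattii strain in which deleting calcineurin clearly impairs growth on agar at 37°C while both drugs have only modest effects, although the contrast is less certain for cyclosporin A. I can't assume this carries over to my species, but it gives me reason to check.

For any tolerant isolate, and a sensitive control, I need two independent deletions of the catalytic subunit. I'll spot fivefold dilutions beside the parents on plain YPD, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, and read both temperatures at 48 hours, or later if the parents are slow.

I also need flasks, because mutants of that C. gattii strain beat those of sensitive strains on agar and lose their lead in liquid. I'll follow triplicate shaken YPD cultures from 0.2 OD600/mL for 96 hours at both temperatures.

My table will have separate agar and liquid columns, and tolerant isolates will stay marked "unresolved" until I have their mutants' results.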